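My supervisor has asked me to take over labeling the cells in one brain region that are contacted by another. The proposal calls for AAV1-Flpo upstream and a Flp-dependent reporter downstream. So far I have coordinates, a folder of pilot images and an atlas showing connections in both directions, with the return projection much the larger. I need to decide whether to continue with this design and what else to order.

My instinct is to abandon it, since AAV1 can enter the returning axons. But the larger projection needn't dominate labeling. Rat striatum projects massively to the external globus pallidus, yet AAV1-Flpo placed in that nucleus at 7 × 10^12 vg/mL apparently switches on a striatal reporter mostly in recipient cells. Reports from different groups conflict, so I need evidence from my own circuit.

What would distinguish the routes? I need layers or compartments where incoming terminals and outgoing neurons are distributed differently. Without that contrast, cell positions won't help.

I'll order an anterograde axon label and FluoroGold for separate injections at the upstream site, plus a compartment marker. Sampling equal neighboring areas within reporter coverage, I'll work out each animal's share of somata in the terminal-rich compartment. Matching FluoroGold would point backward, while shifting strongly toward the terminals would support calling them putative recipients.

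My rough upper limit on retrograde cells is (1 − viral share)/(1 − tracer share). That presumes similar retrograde sampling and unbiased reporter expression, so I'll also order a constitutive reporter in the same capsid to test both compartments.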